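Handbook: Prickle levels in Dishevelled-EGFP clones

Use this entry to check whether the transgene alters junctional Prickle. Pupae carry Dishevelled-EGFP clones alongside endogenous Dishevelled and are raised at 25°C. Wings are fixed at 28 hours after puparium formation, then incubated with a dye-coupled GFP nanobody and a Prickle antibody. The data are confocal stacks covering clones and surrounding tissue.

A quick comparison pooling every junction would overstate precision, because junctions within a wing are not independent.

1. Keep the single time point. Nanobodies that pull a scaffold away in living cells can briefly release partners, even in neighbors and despite untagged protein. This one arrives after fixation and moves nothing.
2. Compare background-subtracted junctional Prickle inside and outside each clone, since both regions share staining conditions. Skip boundary junctions, which belong to both genotypes.
3. Average the ratios per animal and test them against one, because animals are the replicates.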